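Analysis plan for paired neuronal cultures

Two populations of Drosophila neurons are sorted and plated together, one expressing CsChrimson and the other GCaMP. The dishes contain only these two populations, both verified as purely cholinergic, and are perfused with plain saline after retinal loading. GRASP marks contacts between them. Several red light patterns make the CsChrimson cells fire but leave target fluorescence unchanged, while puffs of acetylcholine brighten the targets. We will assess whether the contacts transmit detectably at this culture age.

Silence in an intact brain would call for picrotoxin and CGP54626, because inhibitory neurons can conceal a working input. These dishes have no GABAergic or glutamatergic cells to supply that inhibition, so we will analyze the saline recordings as they stand.

We will calculate ΔF/F = (F − F0)/F0 against the prestimulus mean, integrate from onset until 1 s after offset, and average within each independent culture. A Mann-Whitney test will compare these values with cultures lacking CsChrimson. Absent a stimulus-locked difference, we will report no transmission detectable by calcium imaging at this age.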